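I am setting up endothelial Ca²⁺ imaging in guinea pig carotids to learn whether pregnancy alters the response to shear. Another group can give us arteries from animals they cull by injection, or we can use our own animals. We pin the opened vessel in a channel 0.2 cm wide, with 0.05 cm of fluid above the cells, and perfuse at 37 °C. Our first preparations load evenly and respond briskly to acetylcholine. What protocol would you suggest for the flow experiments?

The usual approach is to give every animal a pentobarbital overdose, wash the arteries and trust those that respond to acetylcholine. Its flaw is that some formulations can almost abolish flow signalling while leaving that test intact. Flow seems to make the endothelium release its own acetylcholine, a step that applied acetylcholine would bypass. Washing does not restore the response, and treating both groups alike could silence both.

This happens in rat carotids with Pentoject but not Euthatal. The evidence is limited and does not cover guinea pigs, so treat the other group's injection as untested.

1. Start with your own animals. Use rising CO₂ if it is approved for this species and stage of pregnancy, at the approved fill rate. Confirm death by an approved method that spares the neck, such as femoral exsanguination.
2. Record the method and all drugs, including those given to donated animals. For pentobarbital, obtain the brand, manufacturer, batch and excipients.
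3. Before relying on any barbiturate, compare that product with CO₂ in a few non-pregnant animals, judging it by the flow response itself. Do this again after any product change.
4. Prepare fresh physiological saline with 5 mM glucose and 2 mM pyruvate, since omitting pyruvate can modestly reduce peak responses.
5. Apply agonist-free flow at about 2–2.5 dyn/cm². Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and width w and gap h in cm. Taking η as 0.007, your channel gives 2.1 dyn/cm² at 0.025 cm³/s, or 1.5 mL/min. Repeat after 20 minutes to check reproducibility.
6. Apply 100 nM acetylcholine separately, and report the percentage of cells responding to each stimulus.

Failure of both stimuli suggests damage or poor loading. If flow alone fails, check perfusion and the animal's drug history before drawing conclusions about pregnancy or species.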